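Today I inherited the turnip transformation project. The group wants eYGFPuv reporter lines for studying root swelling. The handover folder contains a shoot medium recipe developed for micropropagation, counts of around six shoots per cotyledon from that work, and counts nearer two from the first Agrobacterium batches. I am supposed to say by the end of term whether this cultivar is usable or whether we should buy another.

A quick verdict of "poor cultivar" would blame the genotype for a loss that infection causes even in excellent regenerators. Losing half or more is unsurprising, and a replacement could do the same.

I need to settle two things first. The micropropagation recipe may be low in NAA for infected tissue, so I will try the existing level and three higher ones on inoculated explants, leaving cytokinin alone.

The other is how I raise the seedlings. For Chinese cabbage, germination on 50 µM tenoxicam means upwards of a third more shoots following infection. My instinct would be to supply an immune suppressant alongside the bacteria, but neither that nor adding it to shoot medium helps in cabbage. I therefore need it in hand before sowing. The basis is limited, and responses among brassicas are inconsistent, so I must verify the timing in turnip.

My bench plan is as follows.

1. I will sow sterilised seed on tenoxicam or solvent. Treated seedlings get no further drug. Some solvent-grown material will receive it only at co-cultivation or only at shoot induction, and some will stay uninfected.
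2. For each treatment, I will cut three sets of 50 cotyledons. Inoculation is a petiole dip of about two seconds at OD600 0.2.
3. Co-cultivation will last three days, unlit, at 23 °C.
4. Explants then go ten to a dish onto cytokinin, retuned NAA, silver nitrate and an anti-Agrobacterium antibiotic, at 25 °C with 14 hours of light daily.
5. I will screen at 365 nm and skip kanamycin and hygromycin to protect regeneration.
6. At 25–30 days, I will tally total and glowing shoots per explant, then root and genotype the positives.

I will log their origins, because my recommendation should rest on independent events.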